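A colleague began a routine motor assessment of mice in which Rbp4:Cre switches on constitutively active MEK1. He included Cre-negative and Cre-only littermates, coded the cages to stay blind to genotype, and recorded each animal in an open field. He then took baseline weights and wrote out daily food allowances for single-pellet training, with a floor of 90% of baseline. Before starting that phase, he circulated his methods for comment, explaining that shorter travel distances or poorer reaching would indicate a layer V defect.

The blinding is sound, but the food allowances should be withdrawn before anyone uses them. This Cre line is active in the liver as well as the cortex, and MEK1 activation leaves adults with enlarged livers. Ordinary mild rationing can be fatal to them. The weight floor offers uncertain protection because the enlarged organ could disguise wasting. The mechanism and rate of these deaths remain unknown.

He should begin with a few spare mutants and littermates of the intended age, dividing liver weight by body weight and testing liver tissue for recombination. The behavioral cohort should sample sucrose pellets at home for a week or more, then spend two days habituating to the chamber and two days in shaping.

For motivation, he should withhold chow for only 2-4 hours ahead of one 5-minute daily session and allow free feeding the rest of the time. The brief session keeps motivation high, and all genotypes must get the same treatment. Two hours is the starting point, to be extended within the range only when healthy animals seldom reach. Body condition needs a daily check. Illness means ending the fasts and seeking veterinary advice, and any death calls for necropsy.

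Only mice making at least 20 shaping reaches should be scored, using successes divided by attempts. He should verify that controls get better and examine whether the genotypes differ in attempts or exclusions.

His reading of the open field also needs revision. Neither control group has the liver abnormality, so neither separates its effects from those of the cortex. Liver disease can depress locomotion while leaving motor learning largely intact, though that explanation is untested in this cross. Shorter distances should be reported as reduced spontaneous activity that may reflect liver pathology. Rotarod testing and a second driver that includes layer V, such as Nex:Cre, would help him weigh the alternatives. A claim about layer V must await a brain-restricted experiment, such as cortical injection of a Cre-dependent viral construct.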